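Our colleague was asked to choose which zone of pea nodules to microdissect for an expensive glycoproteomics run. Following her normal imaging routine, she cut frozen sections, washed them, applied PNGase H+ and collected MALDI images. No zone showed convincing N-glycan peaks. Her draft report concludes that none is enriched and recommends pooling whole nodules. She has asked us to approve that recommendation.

The sections were never fixed, and every zone is blank. Living nodule tissue contains glycoproteins, so this points to preparation and cannot justify pooling. Without crosslinking, proteins may be lost in the washes, or their glycans may be hidden from the enzyme.

She should postpone the decision and remake the maps from spare nodules, fixed for 24 hours in 10% formalin and embedded in paraffin. Sections of 7 µm need baking, dewaxing and rehydration, followed by 30 minutes of steaming in citraconic buffer near pH 3. She must dry them without a water exchange, preserving the acidity that PNGase H+ requires. She can then spray the enzyme, digest under humidity for two hours at 37°C, coat with CHCA and image at 50 µm.

Support for this explanation is limited, and laboratories differ in what they find, so she should begin with one section. It should show plant-type glycans on the tissue and none in cracks. If it stays blank, she should check fixation, retrieval and acidity. Only working maps should guide the dissection.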